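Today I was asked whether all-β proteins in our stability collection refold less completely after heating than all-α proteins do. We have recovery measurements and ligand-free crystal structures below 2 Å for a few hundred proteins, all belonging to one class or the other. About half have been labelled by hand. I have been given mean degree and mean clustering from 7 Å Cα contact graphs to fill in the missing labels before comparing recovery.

These numbers come from linking everything within a chosen radius, and 7 Å closes triangles in sheets and helices alike. Labels based on them would mix my groups and could hide a real refolding difference. The same averages should distinguish the folds near 5.5 Å, though that collapses by 5.0 Å. I'll scan 5.0–8.5 Å with backbone links included, using tenths up to 6 Å, and train a logistic classifier at each radius. After selecting on training proteins and checking both classes on unseen families, I can fill in the labels and compare recovery.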